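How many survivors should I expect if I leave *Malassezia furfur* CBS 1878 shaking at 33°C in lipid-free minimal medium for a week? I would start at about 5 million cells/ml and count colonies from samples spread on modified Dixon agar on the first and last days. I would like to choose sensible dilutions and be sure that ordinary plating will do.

Expect roughly half the starting viable count after a week. Starved *Malassezia* can give misleading negatives when asked to grow in minimal medium on a single fatty acid in Brij-58, which is why such assays should start with 1% Tergitol NP-40. Your survivors will recover on modified Dixon agar, a complete medium with its own lipids and no Brij, so that problem does not arise. Mix well, plate the same tenfold dilution series on both days, and divide the final viable count by the initial one.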